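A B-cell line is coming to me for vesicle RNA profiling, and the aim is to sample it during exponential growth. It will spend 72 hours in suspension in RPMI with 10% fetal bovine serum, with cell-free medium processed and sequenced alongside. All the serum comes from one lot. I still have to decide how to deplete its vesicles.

Most people would worry about mistaking bovine RNA for the cells' own, but the sequenced blank is there to expose that. What it cannot reveal is a change in the cells caused by the cleanup. Fractionating a rich mixture seldom removes just one thing, and whatever depends on the other things responds to their loss.

If I reached for a 100 kDa filter, most serum protein would leave with the vesicles. Stem cells can then slow even in 10% serum while staying viable, and a B-cell line can show a lower metabolic signal. That doesn't prove mine would divide less, but I could end up labelling RNA from sluggish cells as the profile of exponential growth.

My first candidate is therefore polyethylene glycol, for comparable clearance with some four times the protein remaining. I'll bring serum to 10% PEG 6000, chill it overnight, pellet at 1,500 × g for 30 minutes, and sterile-filter the supernatant. Support for it extends only to one stem cell type at 5%. I'll count my cells daily at both 5% and 10%, against dilution-matched untreated serum and a PEG-only control, and collect only where doubling time holds.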